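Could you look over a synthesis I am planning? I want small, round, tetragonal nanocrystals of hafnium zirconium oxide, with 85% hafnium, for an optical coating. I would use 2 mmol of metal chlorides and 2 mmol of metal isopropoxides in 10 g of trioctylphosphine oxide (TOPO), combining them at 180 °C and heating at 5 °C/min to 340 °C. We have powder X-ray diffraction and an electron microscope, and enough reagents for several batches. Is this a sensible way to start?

Run your ramp alongside a batch in which the powder goes into fully heated solvent. For pure hafnium oxide made from the chloride and isopropoxide in TOPO, your schedule gives monoclinic rods, while addition at 340 °C gives roughly 4 nm dots that diffraction indicates are tetragonal. Whether that split survives with 15% zirconium is unsettled, but if it does, ramping alone would cost you both the shape and the phase.

1. In a glovebox, prepare two identical portions of premixed chlorides and isopropoxides, and seal each in a glass transfer vessel.
2. Degas two 10 g portions of TOPO from the same lot under vacuum at 120 °C for an hour. Use 100 mL three-neck flasks, switch to argon, and log the internal temperatures.
3. Charge one flask at 180 °C and ramp as planned. Bring the other to 340 °C before charging it. Tip the powder in against an argon counterflow with vigorous stirring, behind a shield in a fume hood, because flammable, corrosive vapors can come off quickly.
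4. Hold both at 340 °C for the same time. Start with two hours and take aliquots.
5. Cool to about 80 °C, wash with acetone and centrifuge.
6. Assign phase by powder X-ray diffraction and shape by low-dose microscopy. High-resolution imaging can turn pure hafnia dots monoclinic, and the same change in yours would make a good batch look like a failure. If you need to distinguish tetragonal from cubic, try Raman spectroscopy or pair distribution analysis.

Then let the pair decide. If both give monoclinic rods, check the TOPO quality and look in the log for a temperature dip during addition, then try adding at 390 °C. If both give dots without monoclinic peaks, keep your simpler ramp. If only the hot addition gives such dots, adopt it for the coating work.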